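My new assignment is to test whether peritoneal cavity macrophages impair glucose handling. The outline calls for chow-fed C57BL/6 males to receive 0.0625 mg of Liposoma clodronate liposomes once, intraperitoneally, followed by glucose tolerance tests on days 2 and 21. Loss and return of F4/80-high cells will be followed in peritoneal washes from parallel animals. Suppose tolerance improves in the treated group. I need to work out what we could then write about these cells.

I should examine liver and omentum alongside the washes, and require separate evidence before crediting the cavity with better glucose tolerance. Small as it is, this dose eliminates the majority of Kupffer cells by 24 hours. The day 2 test would thus be run in mice missing most of the macrophages of a major glucose-regulating organ, and the washes would give no hint of it.

I will start with our own vial. Three mice get 0.0625 mg in 250 µl PBS, and three get only PBS. The next day I collect lavage, liver and omentum, and count both all macrophages and the TIM4-positive ones in each.

Day 21 needs the same panel, because normal totals would not establish recovery of the original cells. The Kupffer cells that refill the liver lack TIM4 and presumably come from monocytes. I must draw the gate to include them, then report the positive and negative subsets separately. The omentum also has a lower TIM4-positive fraction around two weeks after injection. I therefore cannot treat the late test as a return to baseline.

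If tolerance does improve, my next move is to attempt a rescue. On day 8 after depletion, I would inject 100,000–200,000 purified congenic cavity macrophages intraperitoneally, then compare glucose curves with those of depleted mice given vehicle and of undepleted controls. Such grafts take, although a rescue may still leave the responsible tissue in doubt. Donor cells reach the omentum of depleted hosts within eight days, so I would look for the congenic marker there as well as in lavage and liver.

I am adding both tissues to the collection sheet today. Until independent evidence points to the cavity, the wording for a positive result will be that glucose tolerance improved after macrophage depletion at several sites, including the liver.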